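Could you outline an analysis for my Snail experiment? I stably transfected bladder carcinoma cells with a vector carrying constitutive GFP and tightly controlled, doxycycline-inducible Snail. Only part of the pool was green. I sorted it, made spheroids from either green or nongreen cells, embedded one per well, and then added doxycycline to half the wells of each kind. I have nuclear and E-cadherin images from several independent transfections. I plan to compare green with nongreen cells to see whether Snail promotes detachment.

Your comparison is sound. Reporter-negative cells become a misleading baseline when they share junctions, matrix or medium with cells expressing the transgene, because they can respond strongly enough to reverse the apparent effect. You sorted before switching on Snail and gave each spheroid its own well. Your nongreen cells therefore had no induced neighbors, and you can analyze the groups in the ordinary way.

1. Confirm that green and nongreen spheroids started at similar sizes and were imaged at the same time after induction, with identical settings.
2. Define detachment before scoring, for example as having no contact with the spheroid or any strand extending from it. Hide the group names and the GFP channel from whoever counts.
3. Assign every cell to the interior, the edge or the detached group. For each spheroid, calculate D as detached cells divided by all cells counted.
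4. Average D across the spheroids in each condition within a transfection. For the induced wells, calculate D(green) − D(nongreen). A difference remains usable even if no nongreen cells detach.
5. Calculate the same difference for the wells without doxycycline. It should be near zero. If it is not, subtract it from the induced difference to allow for baseline differences between the sorted pools.
6. Compare junctional E-cadherin in the same way, matching interior with interior and edge with edge. If you have spare spheroids, stain for vimentin and N-cadherin too, since cells can begin a mesenchymal transition while keeping E-cadherin.
7. Report the mean difference and its confidence interval, treating each independent transfection as one replicate. Use the variability among them to plan any further repeats.

If induction consistently raises detachment in green spheroids relative to nongreen ones, you can conclude that Snail promotes detachment in this system. The wells you already have supply the baseline you need.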